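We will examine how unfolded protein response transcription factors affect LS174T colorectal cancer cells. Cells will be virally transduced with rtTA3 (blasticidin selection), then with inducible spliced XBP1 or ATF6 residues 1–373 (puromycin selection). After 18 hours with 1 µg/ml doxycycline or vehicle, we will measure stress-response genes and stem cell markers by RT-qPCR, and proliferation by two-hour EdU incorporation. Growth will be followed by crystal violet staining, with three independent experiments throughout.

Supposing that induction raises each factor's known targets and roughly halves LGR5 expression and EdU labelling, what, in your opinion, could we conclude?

Each line is compared with itself, so viral integration and prior blasticidin and puromycin selection are shared between arms. The vehicle is also matched, the two-hour EdU pulse is too brief for its toxicity to matter much, and crystal violet is applied only at the endpoint. What differs is doxycycline and the protein production it triggers.

Besides activating rtTA3, doxycycline inhibits mitochondrial translation, which can provoke stress signalling and slow growth. To explain these results, it would have to halve both DNA labelling and LGR5 within 18 hours. At 1 µg/ml, a routine induction dose, metabolic changes are possible, but existing respiratory complexes persist and marked growth inhibition generally takes higher doses or several days. It is an unlikely explanation for the early effect, though it could contribute a little to the longer growth assay.

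Protein overproduction might also burden the endoplasmic reticulum. However, spliced XBP1 and ATF6 1–373 are made in the cytosol and act in the nucleus, and this ATF6 fragment lacks the transmembrane and luminal domains. Neither adds directly to the luminal folding load. General translational burden or sequestration of coactivators by activated rtTA3 remains possible, but ordinary inducible expression seldom halves proliferation overnight, and the rise in known targets shows that both factors are doing their own jobs. An rtTA3 line with inducible GFP, given doxycycline, would check both concerns and would probably change little.

The reasonable conclusion is that induced expression of either active XBP1 or active ATF6 is sufficient to engage its target genes, lower LGR5 and reduce proliferation in LS174T cells. This is consistent with a loss of stem-like character, although reduced self-renewal would need a functional test such as clonogenic replating. The results would not establish that LGR5 is repressed directly, or that endogenous levels of either factor have the same effect.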